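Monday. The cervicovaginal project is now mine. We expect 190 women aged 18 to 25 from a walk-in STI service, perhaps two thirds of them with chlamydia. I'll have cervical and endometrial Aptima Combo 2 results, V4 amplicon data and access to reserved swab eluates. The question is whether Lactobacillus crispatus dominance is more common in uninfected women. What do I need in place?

Above all I need a trustworthy uninfected group, since it will be small. My reflex would be to copy the Aptima labels and erase stray chlamydial reads as cross-talk. But in women like these, such reads can mark Chlamydia trachomatis DNA that Aptima missed. I'll budget for losing about a tenth of my controls, a rough figure with only a few cases behind it.

I'll drop equivocal clinical results and assign taxonomy with RDP trainset 18, because vSpeciateDB won't call this species confidently. Then I'll pull the reserved eluates of every test-negative woman with reads, extract DNA and run chlamydial 16S rDNA qPCR in triplicate. A mix-up among library reads can't put DNA in those tubes.

I won't reverse the logic. Sequencing overlooks about two infections in five, so Aptima positives stay positive. In the write-up I'll call the added women DNA-positive, since I won't have shown active infection.

Unconfirmed women will keep their label with a note, and confirmed women will join the positives before I tabulate L. crispatus.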